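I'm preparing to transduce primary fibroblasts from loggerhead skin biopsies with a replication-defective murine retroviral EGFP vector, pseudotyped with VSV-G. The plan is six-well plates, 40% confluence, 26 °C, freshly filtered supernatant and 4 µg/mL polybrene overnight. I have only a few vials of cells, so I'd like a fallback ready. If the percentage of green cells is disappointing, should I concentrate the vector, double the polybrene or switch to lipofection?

Best answer: Before choosing among those, notice that your delivery system and your cells come from animals with different body temperatures, and that the plan accommodates only the cells. Whenever borrowed enzymes have to act outside their accustomed range, a low yield can mean that there is plenty of material, working badly. From the outside, that looks just like having too little.

In your case the borrowed part is the mouse retroviral machinery, which gives poor delivery to loggerhead fibroblasts at 26 °C. Integrase or another vector enzyme is probably responsible, though that hasn't been shown. You would blame the titre and use up your vials chasing it. Extra polybrene can be toxic, and lipofection reaches few of these cells.

So change the temperature first, and only for the infection. These fibroblasts can spend 12–20 hours at 37 °C and go on growing for months afterwards. Delivery can rise to around a third, but the evidence is limited, so don't count on the exact fraction. With so few vials, I would do this from the outset.

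In your biosafety level 2 cabinet, give each well 1 mL of supernatant plus 1 mL of complete medium, with the polybrene you planned. Leave the plate for sixteen hours at 37 °C in humidified 5% CO₂, swap in 2 mL of fresh medium, and put it back at 26 °C. Look on day three, but since the cells divide slowly, count again on days five to seven before altering anything else.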